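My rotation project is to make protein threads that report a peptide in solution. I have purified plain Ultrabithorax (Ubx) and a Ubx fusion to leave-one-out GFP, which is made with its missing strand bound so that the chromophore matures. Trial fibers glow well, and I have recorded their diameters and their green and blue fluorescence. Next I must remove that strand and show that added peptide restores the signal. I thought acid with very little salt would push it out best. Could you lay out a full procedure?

Fluorescence in these fibers comes from GFP completed by its peptide. Removing the peptide dims the sensor and uncovers a pocket ringed by negative residues. On neutralization, these appear to bind positively charged Ubx, blocking the pocket. Your low-salt treatment could therefore give dark fibers that never relight. GFP's small net charge conceals this local attraction.

The decisive measure is 1.0–1.25 M NaCl during both stripping and refolding. Expect little rebinding at 0.5 M and excessive background at 1.5 M. Detergents help but cannot replace salt.

1. Assemble fibers from 10% fusion and 90% plain Ubx to limit fluorescent oligomers. Select those 10–20 µm wide, since thicker ones seem to retain peptide. Reserve some untreated.
2. Make four baths, each with 50 mM Tris and 50 mM NaH2PO4. Allow 10 minutes per bath.
3. Strip in the first at pH 2.0, with 1.25 M NaCl, 0.1% SDS and 100 mM 2-mercaptoethanol.
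4. Transfer to the second at pH 8.75, with 0.3 M NaCl. This brief drop in salt is intentional.
5. Use the third at pH 7.5, with 1.25 M NaCl, 0.1% CHAPS, 10 mM 2-mercaptoethanol and 10 mM imidazole. CHAPS helps clear SDS.
6. Make the fourth identical to the third, but with 20 mM imidazole.
7. Incubate overnight at 25°C in 100 mM sodium phosphate, 0.5 M NaCl, pH 8.0, with or without 120 µM peptide.
8. Normalize green signal to diameter and blue dityrosine fluorescence, then to untreated fibers. Take the ratio of the two groups.

If both are dark, try more salt. If both are bright, lower the salt, diameter or fusion fraction.

The mechanism is inferred and the conditions come from one construct, so test 0.5–1.5 M NaCl in 0.25 M steps and keep the best ratio. Measure sensitivity and repeated reuse separately.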